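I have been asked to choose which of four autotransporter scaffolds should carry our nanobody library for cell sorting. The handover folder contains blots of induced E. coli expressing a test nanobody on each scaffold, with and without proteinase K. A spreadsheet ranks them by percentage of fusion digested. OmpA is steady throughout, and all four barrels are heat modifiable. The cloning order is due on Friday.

Sorting needs nanobody on the outside, so I first have to know whether this ranking measures that. A scaffold that damages the envelope lets internal fusion be digested and could top the spreadsheet while displaying nothing. Steady OmpA does not reassure me, because it can persist while nearly half of a soluble periplasmic protein disappears. Heat modifiability tells me that the barrels folded, but it does not locate their cargo.

What I most need is a soluble marker measured separately for every scaffold. Damage depends on the construct, so neither an empty-vector sample nor a shared background value will do.

1. I will reprobe the original samples if they survive. Otherwise, I will split replicate induced cultures into mock and digested portions, use 100 µg/ml proteinase K for 30 minutes at 37 °C, and stop with PMSF.
2. I will measure fusion, OmpA and SurA together, then calculate treated over mock for the fusion (F) and SurA (S).
3. Scaffolds with F indistinguishable from S get marked "exposure not demonstrated." Those with partial loss and only OmpA data stay "undetermined."
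4. Where F is clearly below S, I will estimate exposure as 1 − F/S. This assumes equal loss of internal fusion and SurA and has not been validated, so small differences will not decide the order.
5. Where S is low, I will judge qualitatively and retry with less inducer or 60 minutes of digestion on ice.
6. I will run immunofluorescence without permeabilization, alongside displayed and periplasmic controls, and look for elongated cells by phase contrast.

Before discarding a candidate, I should consider that a buried epitope can prevent staining, a resistant nanobody can survive outside, and shed cargo will only turn up in the medium. I will recommend a scaffold that both loses clearly more fusion than SurA and stains on the surface, even if the order has to wait.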